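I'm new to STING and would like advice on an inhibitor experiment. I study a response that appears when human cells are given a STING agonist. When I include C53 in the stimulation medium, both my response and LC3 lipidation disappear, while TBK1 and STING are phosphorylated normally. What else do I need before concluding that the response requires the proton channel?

This pattern can arise in two ways. C53 may block proton flow on post-Golgi vesicles, or, when present from the outset, it may stop STING from ever reaching the Golgi. The stalled protein collects in puncta that still activate TBK1, so phosphorylation cannot distinguish these explanations. Not every laboratory sees the stall, which is a reason to examine your own cells.

The essential change is to add the inhibitor later. Pretreating won't help, as C53 alone produces similar puncta.

First, follow agonist-treated cells at 30-minute intervals for two hours, staining STING, Golgin97 and LC3. Work out what proportion of each cell's STING signal overlaps the Golgi. Next, stimulate fresh cells and apply C53 when that proportion crests, ahead of LC3 puncta. Leave it there, and measure lipidation at two hours along with your response. Compare against agonist alone, inhibitor alone and your original mixture.

Finally, use confocal sections to establish that STING reaches the Golgi and moves on, and lyso-pHluorin to confirm channel block. A response that still disappears is plausibly channel-dependent, though that rests on one drug. One that persists may have been triggered before you added C53.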